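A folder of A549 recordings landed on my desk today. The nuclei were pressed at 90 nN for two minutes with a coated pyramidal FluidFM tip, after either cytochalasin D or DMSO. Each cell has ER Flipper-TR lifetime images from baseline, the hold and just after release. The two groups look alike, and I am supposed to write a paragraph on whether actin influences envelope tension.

Before writing "no effect," I have to consider the tip. Pyramids spread more load into the ER and can conceal cytoskeletal effects. Their exit also seems to strain the cell afresh, so the released frames may read higher than the hold. I will check by taking first released minus final held lifetime, separately for envelope and ER, and will not call a positive difference relaxation. Then I will repeat drug versus DMSO with sharpened cylinders, which act locally without that jump. Support for this is limited, so a small A549 pilot comes first.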